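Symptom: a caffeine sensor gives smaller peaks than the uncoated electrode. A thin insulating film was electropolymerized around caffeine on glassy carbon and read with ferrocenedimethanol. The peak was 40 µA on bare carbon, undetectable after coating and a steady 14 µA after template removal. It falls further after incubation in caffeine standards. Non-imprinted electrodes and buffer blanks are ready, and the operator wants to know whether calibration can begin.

Replacing the probe here would discard a working readout. A change, usually to ferricyanide for anionic films, is needed when extraction leaves a thin coating so open that ferrocenedimethanol returns almost to its bare current and can no longer register binding. Your extracted electrode passes only 14 of the original 40 µA, so the film still hinders this probe.

Keep ferrocenedimethanol and calibrate. For each fresh film, divide the drop after incubation by the peak after extraction, and plot that fraction against log concentration. Run the blanks and non-imprinted electrodes alongside as usual.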